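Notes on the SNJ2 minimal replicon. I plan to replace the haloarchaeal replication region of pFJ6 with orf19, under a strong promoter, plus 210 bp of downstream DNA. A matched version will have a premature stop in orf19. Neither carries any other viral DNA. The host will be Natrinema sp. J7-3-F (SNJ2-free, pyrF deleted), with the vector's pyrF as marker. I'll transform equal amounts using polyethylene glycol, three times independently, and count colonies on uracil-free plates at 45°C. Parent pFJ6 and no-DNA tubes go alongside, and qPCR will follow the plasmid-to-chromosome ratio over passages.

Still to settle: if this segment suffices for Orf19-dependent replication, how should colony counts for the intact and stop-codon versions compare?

A misleading outcome would be abundant colonies from the stop-codon construct despite a good pFJ6 yield and clean no-DNA plates. Those controls cannot reveal pyrF being retained without autonomous replication. Haloarchaea recombine efficiently, so any homology between the vector's marker or promoter and the chromosome could permit integration or marker repair. To erase the comparison, however, this would have to occur about as often as establishment of a replicating plasmid. Recombination normally gives far fewer transformants, especially with short or divergent homology, and both constructs share that background. Backbone qPCR would help identify such colonies, giving a fixed ratio near one for integrants or no signal after marker repair alone.

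The mutant could also replicate if another source supplied the missing function. This is unlikely because the host lacks SNJ2, the original haloarchaeal replication region has been removed, and the bacterial origin does not function in Natrinema. Restarting translation beyond the stop would matter only if it yielded an active protein, which is improbable if the stop interrupts the essential coding region.

If the segment suffices, the intact construct should therefore give many uracil-independent colonies, while the stop-codon version gives none or a few, close to the no-DNA background. A difference of roughly two orders of magnitude or more is plausible if transformation is efficient, although the intact construct need not match pFJ6. Continued detection by qPCR under selection, ideally with recovery of unrearranged plasmid into E. coli, would confirm autonomous maintenance.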